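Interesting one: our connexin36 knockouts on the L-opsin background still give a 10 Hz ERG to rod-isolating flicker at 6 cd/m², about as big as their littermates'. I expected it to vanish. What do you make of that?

At 6 cd/m², rod-isolating stimuli in these mice can give an inverted, cone-like response. One unproven explanation is rod-to-cone signalling through horizontal cells, which could survive losing connexin36. The inversion may not occur in every lab, so check yours.

The knockout disrupts rod-cone coupling and AII amacrine gap junctions, but rods and rod bipolar cells can still generate an ERG. Cone leakage could also explain the match.

I'd check in this order:

1. Compare phase with cone-isolating flicker across frequencies. Matching phase suggests leakage. Inverted phase could be either leakage or rod-to-cone signalling, but a small silencing error is unlikely to give a nearly cone-sized response.
2. Dim everything tenfold with neutral density filters. Slower, ordinary rod responses should emerge, while leakage and the inverted response should both shrink. To separate those two, remeasure your LED spectra and retune the L-opsin null.
3. Where it behaves like rods, sweep 4 to 30 Hz in both genotypes, since coupling should matter more at higher frequencies. Ganglion cell recordings or behaviour could reveal a loss that the ERG misses.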